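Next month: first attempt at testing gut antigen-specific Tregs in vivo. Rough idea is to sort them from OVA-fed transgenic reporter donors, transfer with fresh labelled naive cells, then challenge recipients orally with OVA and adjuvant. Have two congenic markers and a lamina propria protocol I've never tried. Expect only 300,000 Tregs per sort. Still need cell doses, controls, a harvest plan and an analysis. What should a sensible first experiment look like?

Make this a small pilot asking whether you can recover the Tregs and detect suppression. Practice the lamina propria prep on two or three spare mice first, since overdigestion and residual fat readily ruin viability.

- Donors: Give 1% OVA in drinking water for about a week, then sort CD4-positive, transgenic TCR-positive, Foxp3 reporter-positive cells and check purity.
- Doses: Inject 50,000 Tregs with 50,000 CellTrace Violet-labelled naive cells intravenously. Allowing for losses, one sort covers four or five recipients. Give Tregs, responders and hosts distinct congenic combinations.
- Groups: Per sort, use four challenged mice with Tregs, four with responders alone, and two unchallenged mice for the undivided peak.
- Challenge: Gavage the next day, typically with 10 to 20 mg OVA and 10 micrograms cholera toxin in bicarbonate.
- Harvest: Take mesenteric nodes and spleen on days 3, 4 and 5, one sort per time point, checking that window with responders alone first. Acquire the whole node sample with counting beads. Treat lamina propria as exploratory, since day 7 suits it better.
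- Analysis: Make responder numbers the primary outcome, with division, Treg recovery and Foxp3 retention secondary. Read sites and days together, because Tregs may hold divided responders in the node, so one harvest can show more cells and greater dye dilution despite suppression. A fuller node with fewer splenic responders suggests this.

If Tregs are barely detectable, pool donors and double the dose. Once recovery works, repeat across independent sorts and add polyclonal Tregs to test whether specificity matters.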